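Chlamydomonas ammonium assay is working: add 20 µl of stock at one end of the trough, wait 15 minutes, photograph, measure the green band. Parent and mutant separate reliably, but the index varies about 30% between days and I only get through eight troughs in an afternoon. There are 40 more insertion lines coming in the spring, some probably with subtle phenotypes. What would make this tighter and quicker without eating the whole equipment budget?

I'd run troughs in parallel under one fixed camera, with the parent in every run. Build a rack for 8 to 12, load with a multichannel pipette, and photograph every minute using a phone with locked exposure and focus. Three runs should give you about 30 troughs an afternoon.

The daily variation is probably mostly the cultures and the lighting, so I'd tighten these:

- Grow cells on a 12:12 light cycle and assay at the same hour, because ammonium chemotaxis follows a circadian rhythm.
- Harvest in mid-log phase, match densities, and fix the time in nitrogen-free medium, since starvation produces gametes, which lose the response.
- Run on a level surface in a dark box at a steady temperature. Use a dim, diffuse red backlight, which avoids phototaxis and gives good chlorophyll contrast.
- Use an ImageJ macro to measure the shift in the population's centre of mass from the first frame, which is less subjective than finding band edges.

Include two parent troughs, your known mutant and a buffer control per run, shuffle positions, and express each line relative to that run's parent.

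Before spring, run the parent alone on three days to see how much replication you need. Then screen each line on three separate days and retest candidates, checking swimming speed so that slow swimmers aren't mistaken for sensing mutants.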